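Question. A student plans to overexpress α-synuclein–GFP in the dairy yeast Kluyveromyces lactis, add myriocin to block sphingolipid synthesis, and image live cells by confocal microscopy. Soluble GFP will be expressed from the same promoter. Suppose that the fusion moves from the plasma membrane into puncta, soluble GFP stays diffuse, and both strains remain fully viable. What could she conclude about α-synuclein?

Model answer. Puncta often raise the fear that cells are merely dying, but full viability disposes of that.

The weakness is that her control differs from the test protein in location as well as identity. Material that accumulates somewhere can have effects just by being there, and if the control leaves that place empty, those effects look like special properties of the material. For example, live yeast raise the electrical resistance of a gut cell layer, as though tightening its seals. Harmless and harmful species both do it, possibly because the settled yeast themselves obstruct the current.

In her experiment, only α-synuclein occupies the membrane. If myriocin upsets the handling of membrane proteins generally, she would see exactly this result and might wrongly announce specific aggregation.

In Saccharomyces cerevisiae, blocking sphingolipid synthesis sends even inert, membrane-anchored GFP into puncta and can make it toxic, while sparing soluble GFP. The same should be suspected in K. lactis, though it needs testing. For now, she can say only that α-synuclein relocates, as any abundant membrane-targeted protein might.

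To go further, she should express GFP ending in the last nine residues of Ras2 or Ste18, verify plasma membrane localization and comparable abundance, and treat it identically. Similar puncta would indicate a general handling defect. Only a response beyond that of anchored GFP would be a candidate for specificity.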